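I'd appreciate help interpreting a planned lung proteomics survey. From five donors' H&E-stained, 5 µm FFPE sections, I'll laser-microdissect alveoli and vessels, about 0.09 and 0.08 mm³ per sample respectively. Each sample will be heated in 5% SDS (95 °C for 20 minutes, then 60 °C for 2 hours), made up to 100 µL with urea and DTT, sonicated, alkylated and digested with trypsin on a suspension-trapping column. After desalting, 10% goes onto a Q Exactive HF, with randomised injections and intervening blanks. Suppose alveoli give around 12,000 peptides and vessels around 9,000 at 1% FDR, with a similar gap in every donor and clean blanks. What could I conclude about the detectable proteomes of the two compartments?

My first thought is whether the vessels simply supply too little material. At roughly 50–100 µg protein per cubic millimetre, I estimate 4–8 µg per sample, so a tenth gives several hundred nanograms before losses. On a Q Exactive HF, identifications at that load rise much less than proportionally with input. Losing a quarter of them would probably require a twofold or larger shortfall, whereas the vessel volume is only 11% smaller. Any airspace included in the alveolar volume weakens that explanation further.

I also wonder about extraction. Vessel walls are rich in cross-linked collagen and elastin, which digest poorly, while abundant matrix and smooth muscle peptides can crowd out rarer ones. That could explain much of the gap, but it is part of what makes a proteome detectable, so it limits the interpretation without undermining the comparison.

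With the same gap in all five donors, randomised injections and clean blanks, I would conclude that alveoli yield a more diverse detectable peptide set under this workflow, about a third larger than that of vessels. I would check protein-group counts before extending that figure to proteins, and I would not infer that vessels express fewer proteins or lack those that went undetected.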